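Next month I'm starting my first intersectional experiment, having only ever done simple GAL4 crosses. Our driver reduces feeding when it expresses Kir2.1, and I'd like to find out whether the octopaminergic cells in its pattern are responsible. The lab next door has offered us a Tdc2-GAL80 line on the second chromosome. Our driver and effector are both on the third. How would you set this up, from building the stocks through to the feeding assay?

Put GAL80 and the driver in one stock and cross in Kir2.1, which avoids recombination.

1. Using double balancers, build Tdc2-GAL80/CyO; driver/TM6B. Allow three to four generations, so start now.
2. Cross to UAS-GFP and stain for Tdc2 beside siblings lacking GAL80, confirming that GAL80 removes expression from Tdc2 cells and their projections and spares the others. Strongly driven cells can escape one GAL80 copy. If any do, add a second through the reporter and effector stocks and image again.
3. Cross to UAS-Kir2.1 at 25°C and collect non-balancer offspring. Include driver plus Kir2.1 without GAL80, and each transgene alone, in matched backgrounds.
4. Run your established feeding assay blind on five-day-old flies of one sex, testing all genotypes together on three separate days.

Restored feeding means that silencing the cells that lost GFP is required for the effect, while partial or no rescue suggests other cells or Tdc2 cells that escaped suppression. Tdc2 also marks tyraminergic neurons, so stain for Tβh before calling them octopaminergic.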